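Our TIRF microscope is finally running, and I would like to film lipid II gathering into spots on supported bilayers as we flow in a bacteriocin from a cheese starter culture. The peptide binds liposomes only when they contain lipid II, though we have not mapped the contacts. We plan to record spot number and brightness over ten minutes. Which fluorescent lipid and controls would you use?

The usual first choice is lysine-labelled lipid II, but if your bacteriocin engages the pentapeptide, that dye may prevent the spots from forming, whichever microscope you use. Instead, attach an alkyne dye to omega-azido lipid II by copper-catalysed click chemistry, which labels the tail's far end and leaves the stem untouched. Film bilayers with and without peptide.

Evidence on label placement is limited, and tail dyes may disturb tail binders. Confirm your answer by atomic force microscopy, adding peptide to bilayers containing either 1 mol% native lipid II or none.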